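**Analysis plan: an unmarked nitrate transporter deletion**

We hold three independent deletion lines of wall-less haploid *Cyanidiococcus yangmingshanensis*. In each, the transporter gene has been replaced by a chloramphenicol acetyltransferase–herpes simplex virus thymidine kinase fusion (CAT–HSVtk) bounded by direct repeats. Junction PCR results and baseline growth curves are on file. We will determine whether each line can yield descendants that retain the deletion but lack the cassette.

Ganciclovir would be the conventional first choice, given its effectiveness in *Galdieria*. However, it inhibits marked *Cyanidiococcus* so weakly that carriers can outgrow rare recombinants. We will therefore select with 10 µg/mL 5-fluoro-2′-deoxyuridine in chloramphenicol-free MA medium.

Each line and wild type will be grown treated and untreated. Because this dose rests on one background, we will also test twofold steps around it. The day 7 criterion is death of most carriers with wild-type survival. Outgrowth will be cloned around day 21, and success will require PCR-confirmed excision and restored chloramphenicol sensitivity.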